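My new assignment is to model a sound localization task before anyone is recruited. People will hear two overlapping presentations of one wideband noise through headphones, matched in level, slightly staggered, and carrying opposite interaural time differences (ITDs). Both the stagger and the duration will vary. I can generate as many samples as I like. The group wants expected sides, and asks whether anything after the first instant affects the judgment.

I could average the spectra, declare phase a tie, and follow the louder ear at 500–750 Hz. But that can pick the wrong side, and it discards the overlap's timing information. Within cochlear bands, ITDs lean toward the lead as envelopes climb and toward the lag as they drop.

So I will sort conditions using the lead-side and lag-side gains, 2|cos(πf(D+T))| and 2|cos(πf(D−T))|, for frequency f, delay D and ITD size T. Where D equals T, levels agree throughout the spectrum and I expect the lag. Where longer delays make them alternate, I expect the lead, even against that low band.

For the overlap, I need Hilbert envelopes and instantaneous ITDs from 0.2–1.5 kHz gammatone channels. I will convert envelope slopes to z-scores using overlap statistics, weight ITDs by 1/(1+exp(−z)) multiplied across ears, and average histograms over channels and roughly 100 samples.

Emphasis on rises is only a plausible explanation, so I also want a behavioral measure: identical-noise responses minus independent-noise responses. That difference should grow with duration and vanish by delays around 16 ms.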